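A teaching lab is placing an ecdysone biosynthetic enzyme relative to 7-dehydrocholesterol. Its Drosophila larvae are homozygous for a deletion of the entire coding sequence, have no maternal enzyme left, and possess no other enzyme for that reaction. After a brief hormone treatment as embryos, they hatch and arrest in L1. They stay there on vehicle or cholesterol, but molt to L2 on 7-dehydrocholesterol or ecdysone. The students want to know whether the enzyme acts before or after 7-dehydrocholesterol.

A molt requires enough hormone, and a fed precursor becomes hormone only by passing through every remaining reaction.

When those reactions are merely weakened, as after RNAi, more substrate can raise their output. Early sterols may then bring most larvae to L2 without bypassing the defect. Locating it in that case requires comparing each precursor with ecdysone at L3, and looking for complete cholesterol rescue, an abrupt step or a gradual rise.

Here the coding sequence is gone, and nothing else performs the reaction. The argument therefore runs as follows.

1. Flow through a reaction is proportional to the amount of active enzyme, multiplied by a term that depends on substrate.
2. With no enzyme, that flow is zero at any substrate concentration.
3. A compound entering before the missing reaction consequently cannot support an extra molt.
4. Any compound that does support one must enter after it. The vehicle group shows that leftover embryonic treatment is insufficient.

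The ordinary reading of the L2 counts stands. Cholesterol fails and 7-dehydrocholesterol succeeds, so the students should place the enzyme before 7-dehydrocholesterol, in its formation from cholesterol.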